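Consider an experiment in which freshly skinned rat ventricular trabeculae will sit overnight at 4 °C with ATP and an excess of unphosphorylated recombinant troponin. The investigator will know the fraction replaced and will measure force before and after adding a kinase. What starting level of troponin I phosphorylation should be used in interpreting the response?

Let f be the fraction replaced and S the native level. If exchange only mixed two unchanging pools, the result would be

P = f × 0 + (1 − f) × S.

For f = 0.7 and S = 1.8, this is about 0.5 mol Pi/mol, already above zero. In practice, expect about 0.9 after exchange and handling. Retained kinases might contribute by phosphorylating incoming protein. Whatever the cause, f alone cannot supply P, which must be measured.

A Phos-tag Western separates troponin I carrying zero, one or two phosphates. Counting phosphates and dividing by molecules gives

P = (1P + 2 × 2P)/(0P + 1P + 2P).

Apply this to the recombinant protein and to tissue before exchange, after exchange and after mock handling.

The value that matters is P during the force measurement. Unless it is low and remains so, lower it just beforehand with lambda phosphatase, using 3,000 units/mL for one hour at room temperature in rigor buffer with 1 mM MnCl₂ replacing EGTA. Wash into relaxing solution, measure and blot again. Since other proteins also lose phosphate, calculate the kinase response from each trabecula's own dephosphorylated baseline.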